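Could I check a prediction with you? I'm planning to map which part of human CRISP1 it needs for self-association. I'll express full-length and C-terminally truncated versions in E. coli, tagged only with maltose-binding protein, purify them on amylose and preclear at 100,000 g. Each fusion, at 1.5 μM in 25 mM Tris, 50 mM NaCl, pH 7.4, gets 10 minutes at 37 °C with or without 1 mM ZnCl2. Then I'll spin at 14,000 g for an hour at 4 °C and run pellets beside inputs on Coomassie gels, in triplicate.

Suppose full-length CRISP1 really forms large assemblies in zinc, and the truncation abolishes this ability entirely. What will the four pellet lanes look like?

The main question is whether anything besides CRISP1 assembly could put protein in a pellet when zinc is added. The tag is the first candidate, since both constructs carry it. A polyhistidine tag could be bridged by zinc, but maltose-binding protein is a soluble monomer with no comparable metal-binding run. Residual maltose simply occupies its binding site, and amylose purification introduces no nickel or imidazole.

The buffer also does more than hold pH. Tris binds zinc weakly and rises to roughly pH 8 on chilling, where some zinc hydroxide or basic carbonate could form and carry protein down. Complexation by Tris partly offsets this, so a little background is likelier than wholesale precipitation. The 50 mM NaCl is far too dilute to salt anything out.

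Finally, cysteine-rich CRISP1 may fold imperfectly in E. coli, and warming could encourage aggregation or sticking to the tube. However, the 100,000 g preclear removes existing large aggregates, and ten minutes at 37 °C is mild for a dilute MBP fusion. Wall adsorption and leftover supernatant should contribute roughly a few percent of input, whereas obscuring the result would take a substantial fraction.

Full-length protein with zinc should therefore give a clear pellet band at roughly 70 kDa. The reaction contains about 10 µg per 100 µL, so even partial sedimentation is readily visible with Coomassie. Full-length without zinc, and the truncation with or without zinc, should give blank or faint lanes, with the truncation running lower. All four inputs should show strong bands.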